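Low magnetic heating per gram might suggest that citrate-treated iron oxide nanoparticles are poor heaters. In fact, warm citric acid can turn much of their iron into dissolved complexes and fragments that hardly heat. A total iron assay still counts these as particles.

A shrinking free N–H infrared band can mislead too. It normally indicates hydrogen bonding, but in light-oxidised triarylamine amides, radicals also diminish it, probably by each engaging many neutral molecules. In both cases, a quantity is inflated because the assay responds to something else as well.

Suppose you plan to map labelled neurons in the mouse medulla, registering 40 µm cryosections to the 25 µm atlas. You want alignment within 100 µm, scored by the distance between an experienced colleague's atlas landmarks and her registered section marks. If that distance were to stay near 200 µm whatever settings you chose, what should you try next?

Ask what else the score responds to. Improving one component does little to a total dominated by another. Here the marker's error may be the counterpart of the dissolved iron or the radicals, and you could spend weeks replacing a registration that already meets your needs.

Human landmark error can exceed the algorithm's severalfold, and repeat marking cannot detect consistent mistakes. Separate the two before tuning further.

1. Reslice the atlas at your usual cutting angle and spacing.
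2. Apply random rotations and shifts, starting with limits of 2.5° and 10 pixels. Add realistic warps, change the contrast and save all transforms.
3. Register this stack with unchanged settings.
4. Have your colleague mark about twenty landmarks blind, choosing the sections herself.
5. Report annotator, algorithm and combined errors separately, treating the algorithm's as optimistic.
6. If real distances resemble her error, record that the test is probably limited by marking. If they are much larger, inspect the overlays.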